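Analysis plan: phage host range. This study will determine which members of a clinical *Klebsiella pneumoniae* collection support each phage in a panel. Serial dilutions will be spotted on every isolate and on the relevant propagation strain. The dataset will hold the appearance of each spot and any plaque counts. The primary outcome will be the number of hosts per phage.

A concentrated spot shows whether phage stock disturbs a lawn, whereas a visible plaque requires repeated infection and local spread. Some pairs will therefore give an opaque zone and no plaques. Most of these do not amplify in liquid, but some do, so scoring them all either way would bias the outcome.

Every such pair will be tested in exponential-phase LB culture at 0.1 phage per cell (24 hours, 37 °C, 110 rpm). Cell-free starting and final samples will be titrated on the propagation strain. Controls will be phage in medium, phage with its propagation strain, and uninfected isolate. Failure to amplify on the propagation strain will trigger a repeat, and plaques from the uninfected isolate will require identifying the progeny.

Our working criterion is an increase, in independent repeats, exceeding titration error and any change in phage-only medium. Rises below tenfold can qualify. This will not establish which phage population grew.

Positive pairs will count as hosts under a separate heading, "amplifies in broth". Negative pairs will be excluded as "no amplification detected under these conditions".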